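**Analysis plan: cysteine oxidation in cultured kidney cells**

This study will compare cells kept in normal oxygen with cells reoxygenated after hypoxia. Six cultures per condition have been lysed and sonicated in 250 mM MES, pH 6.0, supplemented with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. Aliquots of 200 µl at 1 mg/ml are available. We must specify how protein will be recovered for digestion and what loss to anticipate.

Conventional practice would raise the pH to at least 7 before SP3 bead cleanup, but this addresses a binding problem that is unlikely to exist. Native solubility and like-charge repulsion poorly predict how denatured protein behaves in ethanol.

Aliquots will therefore remain at pH 6.0. Each will receive 2 mg of carboxylate magnetic beads in 40 µl, followed by 400 µl of absolute ethanol, with five minutes of mixing per addition. We anticipate binding losses of roughly 10% or less and will verify this by assaying supernatants against matrix-matched standards.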